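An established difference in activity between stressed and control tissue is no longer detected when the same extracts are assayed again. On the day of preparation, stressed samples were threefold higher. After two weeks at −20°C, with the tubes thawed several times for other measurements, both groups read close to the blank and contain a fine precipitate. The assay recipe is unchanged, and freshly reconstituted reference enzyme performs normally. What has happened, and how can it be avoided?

The enzyme has most likely denatured and aggregated during storage and repeated thawing. Both groups have lost activity, both contain precipitate, and the fresh reference shows that the assay still works. Two readings near the blank cannot reveal a difference, so this does not overturn the original threefold result.

Slow freezing at −20°C concentrates salts and can shift the pH, particularly in sodium phosphate buffer. Each thaw repeats the damage and gives oxidation and proteases time to contribute. Activity is unlikely to return, so make new extracts, either from tissue kept at −80°C or from a repeat experiment.

- Assay on the day of extraction where possible, keeping samples on ice and processing stressed and control tissue together.
- Divide the clarified extract into single-use aliquots of 50 to 100 µL, snap-freeze in liquid nitrogen and store at −80°C. Set aside separate tubes for the other measurements.
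- Include 10 to 20% glycerol in a buffer such as 50 mM HEPES, and keep protein above about 1 mg/mL, since dilute extracts are less stable. If only −20°C is available, try 50% glycerol to prevent freezing, and avoid frost-free freezers.
- Add protease inhibitors, plus 1 to 2 mM fresh DTT if the enzyme and assay tolerate it.

If you want confirmation, spin an old tube and compare pellet and supernatant by western blot. Enzyme in the pellet indicates aggregation, while smaller fragments suggest proteolysis. Also review the other measurements made from these tubes, since precipitation may have affected them.

Before storing another full set, assay one extract from each group fresh, after one freeze and thaw, and after two weeks frozen undisturbed. This separates freezing damage from decay over time and shows whether both groups survive equally. If even one freeze costs more than about 10 to 15%, store the tissue instead and extract on each assay day.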